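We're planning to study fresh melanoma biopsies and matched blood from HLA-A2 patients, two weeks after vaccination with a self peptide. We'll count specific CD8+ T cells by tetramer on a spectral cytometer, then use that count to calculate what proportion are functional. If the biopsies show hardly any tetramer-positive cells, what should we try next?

You would be inferring absence from one missing signal in stressed cells, which can stop displaying a marker while staying put. High-dose cisplatin does this to cultured mouse ear hair cells. Their identifying protein fades, probably because synthesis stops, and surviving cells are counted as lost.

If your tetramer fails similarly, you could wrongly decide that the vaccine sent nothing to the tumor. In vaccinated mice, impaired tumor T cells can escape tetramers yet answer strong peptide, probably because stable binding needs more or better receptors. In patients that is only a suspicion, and prolonged exhaustion could reverse the gap.

Try stimulation next, reserving cells for it from the outset. Give biopsy and blood aliquots 1 µg/mL peptide for five hours, adding brefeldin A after one, and stain for IFN-γ. Background-subtracted responders outnumbering tetramer-positive cells only in biopsies would suggest undercounting. Drop the proposed proportion, and assess function by peptide titration, IFN-γ per responder and CD107a exposure.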